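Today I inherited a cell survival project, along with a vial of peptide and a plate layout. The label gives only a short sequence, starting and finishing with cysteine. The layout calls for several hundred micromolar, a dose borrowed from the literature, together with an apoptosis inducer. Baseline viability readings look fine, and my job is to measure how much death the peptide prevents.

The cysteines are terminal, yet the label says nothing about caps. An acetylated, amidated peptide like this can protect, but with free ends I should expect damage at this dose. I will check the certificate against the original methods and reorder with Ac- and -NH2 if I find H- and -OH. Support for the warning is slim, so I will also test the peptide alone at 10–600 μM under assay conditions. I will attempt rescue only at doses that retain about 90% or more of the untreated signal after subtracting blanks.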